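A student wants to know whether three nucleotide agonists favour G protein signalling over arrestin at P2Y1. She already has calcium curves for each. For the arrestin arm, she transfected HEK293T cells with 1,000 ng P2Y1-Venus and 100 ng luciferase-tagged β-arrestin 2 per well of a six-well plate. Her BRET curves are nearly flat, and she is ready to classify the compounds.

**Can she call them G protein biased?**

Not yet. P2Y1 is constitutively active, so excess receptor recruits arrestin beforehand, leaving agonists little to add.

**What should she change?**

She should keep arrestin at 100 ng and dilute receptor DNA from 1,000 to 1 ng, balancing with empty vector. Each level gets vehicle, 10 µM ADP or 10 µM MRS2500, an inverse agonist.

**Which level suits the bias analysis?**

As receptor decreases, the MRS2500-induced fall should fade and the ADP-induced rise emerge. She should repeat her curves where the reproducible rise over vehicle is largest.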